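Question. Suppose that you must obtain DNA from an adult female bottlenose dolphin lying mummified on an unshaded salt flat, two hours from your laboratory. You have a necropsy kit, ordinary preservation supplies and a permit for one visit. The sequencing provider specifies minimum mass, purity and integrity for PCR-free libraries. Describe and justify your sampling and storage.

Model answer. The specimen has weathered unevenly, and its extract must meet several independent requirements. In any such object, the part richest in a molecule need not preserve it best, because outer layers absorb damage that inner ones escape.

Skin usually supplies the most and purest DNA, but here it has probably suffered more from sunlight than the muscle beneath. Choosing it for yield could satisfy two requirements, fail the third and waste the only visit.

Frozen muscle from mummified dolphins can be less fragmented than skin or ethanol-preserved muscle. I would therefore cut deep muscle below and behind the dorsal fin, bag it without ethanol and store it at −20 °C, allowing for several extractions because yields are often poor. I would also keep skin in 96% ethanol. As the advantage is inconsistent between laboratories, I would compare both by electrophoresis, assessing integrity separately from concentration.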